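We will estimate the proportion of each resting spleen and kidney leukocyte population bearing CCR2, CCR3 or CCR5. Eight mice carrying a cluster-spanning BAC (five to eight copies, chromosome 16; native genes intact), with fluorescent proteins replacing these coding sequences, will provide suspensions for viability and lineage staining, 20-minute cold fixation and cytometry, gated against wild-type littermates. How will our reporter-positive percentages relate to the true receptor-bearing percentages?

I first want to know whether the transgene will be active in the right cells. A BAC spanning the cluster carries the promoters and much of their surrounding regulation, so it should be fairly well insulated from its position on chromosome 16. The five to eight copies should mainly increase brightness, without multiplying the number of positive cells. Variegated silencing is possible, but it would have to affect a sizeable fraction to matter, and would be obvious as a negative subset among eosinophils for CCR3 or Ly6C-high monocytes for CCR2. Since the native genes are intact and the BAC makes no extra copies of these receptors, trafficking should be normal.

My next concern is that a fluorescent protein reports transcription and has its own lifetime. It can linger after the receptor has gone, and it stays bright when the receptor is internalised. To distort the overall picture, many cells would need to have recently switched expression or be holding their receptor inside. In resting mice I expect most populations to be fairly stable. The likeliest exceptions are Ly6C-low monocytes and recently differentiated macrophages, which can retain CCR2 reporter from their precursors, and cells with little surface CCR5 despite transcribing it.

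Could I lose dim positives instead? Twenty minutes of cold formaldehyde fixation generally preserves fluorescent proteins well enough. Kidney macrophages are autofluorescent, but gating against the same population in identically treated wild-type littermates controls false positives, and the multiple copies help lift real signal above that background.

I therefore expect your reporter-positive percentages to approximate the true receptor-bearing percentages well for most populations, with no general inflation or copy-number correction. Eosinophils should be overwhelmingly CCR3-positive, Ly6C-high monocytes overwhelmingly CCR2-positive, and CCR5 confined to subsets, including kidney macrophages. I would label the values as reporter-positive and confirm with antibody where a conclusion depends on surface receptor in dim or transitional cells.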